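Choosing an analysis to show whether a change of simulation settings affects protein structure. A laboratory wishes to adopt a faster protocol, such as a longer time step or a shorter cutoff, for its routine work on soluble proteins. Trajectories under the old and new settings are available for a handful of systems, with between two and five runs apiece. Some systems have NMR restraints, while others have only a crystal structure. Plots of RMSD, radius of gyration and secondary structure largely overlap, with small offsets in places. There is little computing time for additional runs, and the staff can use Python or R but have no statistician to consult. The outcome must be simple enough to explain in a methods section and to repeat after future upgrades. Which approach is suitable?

Use an equivalence analysis, treating each independent run as one observation within its protein. This asks whether any change is small enough to accept, which overlapping plots or a nonsignificant t test cannot establish.

Choose a few measures, since one can improve while another worsens, and fix their tolerances beforehand. Reasonable starting points are 0.3 Å for core backbone RMSD from the experimental structure, 1% for radius of gyration and three percentage points for secondary structure content. Add mean NOE violation as a supporting check where restraints exist. NOEs are ensemble averages, so pool each protein's runs before scoring them, using the same number and length for both protocols.

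Discard equilibration and reduce each run to one mean per structural measure, since frames are correlated. For each protein, calculate the new minus old difference and its 90% Welch confidence interval, using t.test in R with conf.level = 0.90. Plot these against the tolerance band. An interval wholly inside supports equivalence at the 5% level, one wholly outside shows a meaningful change, and anything else is inconclusive.

Proteins with two runs will often be inconclusive, and replicates miss the variation between proteins, so base the overall decision on the mean of the per-protein differences and its t interval. Check that opposing shifts aren't cancelling, and leave out each protein in turn to see whether one drives the result. Spend any spare computing on the most doubtful system.

If the aim is only to detect an effect, permuting the protocol labels among runs within each protein is a good alternative. Keep the script and reference runs for future upgrades.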